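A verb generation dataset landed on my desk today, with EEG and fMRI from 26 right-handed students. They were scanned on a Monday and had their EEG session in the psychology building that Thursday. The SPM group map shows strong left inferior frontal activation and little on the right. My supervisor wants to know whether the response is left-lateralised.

A one-sided map in a project involving EEG makes me ask what was on people's heads in the scanner. When both are recorded together, the equipment, probably the cables, can darken a patch of cortex enough for SPM's intensity mask to drop it. The blank side may then never have been analysed.

These students had their EEG three days later in another building. There was no cap or cable bundle to darken the scans, so I have no reason to rescale the images or alter the masking threshold on that account.

I will run the ordinary lateralisation analysis after routine quality control. I will define homologous left and right inferior frontal regions from an atlas, independently of this map, and extract each student's mean task contrast from both. Then I will subtract right from left and test those differences against zero, reporting the mean and its confidence interval. That direct comparison matters because significance on just one side does not establish a difference. If left reliably exceeds right, I will report left lateralisation.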